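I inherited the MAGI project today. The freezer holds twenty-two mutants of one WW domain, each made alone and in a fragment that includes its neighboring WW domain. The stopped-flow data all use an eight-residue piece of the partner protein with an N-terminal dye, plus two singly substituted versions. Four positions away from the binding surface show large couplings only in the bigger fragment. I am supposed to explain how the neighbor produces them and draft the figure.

Before drawing arrows, I need to know whether those four belong only to this peptide's complex. Distal couplings can disappear when a minimal ligand is lengthened, leaving the two maps more alike. Seeing them with both substitutions doesn't protect me, and a quick check showing similar affinity wouldn't either. The longer ligand has to come before the figure.

First, I'll order a peptide of about sixteen residues, extended with native sequence, along with the same variants. I'll run both lengths against both constructs. If protein is scarce, I'll cover wild type, the four candidates and three near-zero positions.

Second, I'll compare traces. The short peptide might resolve two conformations where the long one gives a single phase. Each Kd must be koff/kon from one conformation, and I'll record which.

Third, I'll compute RT ln[(Kp × Kl)/(Kw × Kpl)], where p is the protein mutant, l the ligand mutant, w the wild-type pair and pl the double mutant. The legend must say that negative means binding is weakened more than additively, since some people reverse the sign.

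Fourth, I'll subtract isolated from multidomain coupling for every residue and ligand, propagate errors and repeat several whole cycles. Even at a precision near 0.1 kcal/mol per coupling, I shouldn't trust differences below about 0.2–0.3.

Fifth, I'll compare those differences across lengths. Survivors support an effect of the neighbor for the ligands tested. Anything lost gets reported as specific to the short complex. Without the new peptide, my conclusion must name the length and dye and make no residue-level rewiring claim.

Extension also moves the dye away. Separating that from length would take a relocated label or competition with unlabeled peptides of both lengths. I can't simply call either map the true one, and the evidence for length effects is too limited to predict what a WW domain will do.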